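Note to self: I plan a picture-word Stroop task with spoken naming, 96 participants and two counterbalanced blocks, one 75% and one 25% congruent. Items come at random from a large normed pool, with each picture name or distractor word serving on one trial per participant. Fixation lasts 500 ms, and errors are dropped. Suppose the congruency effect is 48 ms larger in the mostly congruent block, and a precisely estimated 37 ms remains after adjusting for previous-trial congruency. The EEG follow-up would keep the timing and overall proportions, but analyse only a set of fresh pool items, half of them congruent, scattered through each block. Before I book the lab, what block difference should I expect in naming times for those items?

Let us start with what a participant could learn in your first experiment. Each picture name or distractor word serves once, so nobody can learn that a particular word predicts a particular response. With a small, repeated set, that learning could supply most of the 48 ms and vanish on new items. Here it has nothing to build on, because every trial already uses a new item.

Now consider the follow-up from the participant's chair. The analysed items come from the same pool and carry no mark, so their being half congruent is a fact about your bookkeeping. If they make up a third of each block, the remaining trials must be 87.5% or 12.5% congruent to preserve your proportions. The participant still experiences 75% or 25%, and should settle into the same state.

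Could the previous trial explain the effect? Adjusting for it removed about 11 ms, leaving roughly three quarters. Moreover, your scattered items will still follow congruent trials three times as often in one block as in the other, so those 11 ms should carry over too.

The remainder might reflect response rhythm or a longer trial history as well as attentional control. That matters when you interpret the EEG, but the timing and proportions are unchanged, so those influences should also transfer. Dropping errors is unlikely to matter differently under the same rule.

What does change is precision. With naming times scattering by perhaps 150 ms and 30 trials per cell, each person's interaction has about 55 ms of noise, giving a standard error near 10 ms for 30 people.

I would book the lab expecting a congruency effect about 48 ms larger in the mostly congruent block, or about 37 ms after adjustment. I am confident of the direction and fairly confident of the size. My one precaution is to set the sample size using only the analysed trials.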